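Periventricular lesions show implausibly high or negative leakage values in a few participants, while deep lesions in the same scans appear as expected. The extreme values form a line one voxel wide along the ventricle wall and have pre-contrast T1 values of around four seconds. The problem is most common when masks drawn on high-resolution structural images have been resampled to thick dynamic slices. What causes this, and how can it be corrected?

This is almost certainly partial volume with CSF, which has a T1 of about four seconds. Thick slices mix ventricle into the lesion edge, distorting the conversion from signal to concentration, and slight motion produces extremes of either sign.

Resample the lesion and ventricle masks as fractional volumes, keeping voxels that are at least 80 to 90% lesion. Dilate the ventricle mask by one voxel in plane in dynamic space and subtract it. Then exclude remaining voxels with T1 above about 2.5 seconds at 3 T, checking that this spares your deep lesions. If the rim persists, recheck registration and motion correction.

Apply the same rules to everyone and report any lesions lost. Avoid filtering on leakage itself, since removing negative values biases the mean upwards.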